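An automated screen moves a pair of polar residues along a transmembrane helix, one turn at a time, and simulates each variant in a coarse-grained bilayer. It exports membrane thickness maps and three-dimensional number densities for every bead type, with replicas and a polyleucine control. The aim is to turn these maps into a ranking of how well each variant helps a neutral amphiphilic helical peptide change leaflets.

Start with what produces each map. A polar residue at intermediate depth can draw water in from the interface. Near the midplane it stays largely dry, yet still depletes lipid tails, and that depletion itself eases crossing. Hydration therefore peaks partway down while the barrier generally keeps falling. Thinning also misses this dry disruption.

The missing quantity is the core's tail content. Since a count is density times volume, sum that product over voxels in helix-centered maps:

- T covers tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane.
- W covers water beads within 2.5 nm laterally and 2.0 nm of the midplane.

Any helix displaces lipids, so take differences from the control. Rank by T(control) − T(variant), largest first, and separate close variants by W(variant) − W(control). If replica errors hide the differences, favor deeper residues.

This argument does not validate the score, and laboratories report mixed results. Test it by calculating barriers for the leaders and the wettest variant.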